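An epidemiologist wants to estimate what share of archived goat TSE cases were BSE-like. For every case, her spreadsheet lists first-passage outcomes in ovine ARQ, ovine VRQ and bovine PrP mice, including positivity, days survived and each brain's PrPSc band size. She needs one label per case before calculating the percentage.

Bands depend on recipient as well as strain, so BSE can yield 21K, and lines with identical PrP can disagree. Counting bands therefore miscounts cases.

Strain also governs how often and how quickly each host succumbs. Hence calculate efficiency as fraction positive times a survival score: 1 when positives average under 200 days, falling by one-sixth at 200 and every further 100, to a minimum of 0.17.

Count cases as BSE-like when VRQ efficiency is below both others and individual blots agree. List conflicts separately. Evidence is thin, so verify the ranking with references.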